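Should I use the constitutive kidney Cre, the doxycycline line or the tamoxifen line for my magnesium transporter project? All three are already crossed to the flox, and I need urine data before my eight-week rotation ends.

I'd use the doxycycline line, assuming it's Pax8-rtTA/LC1. It covers the thick ascending limb and distal convoluted tubule, where magnesium handling is regulated, and avoids developmental compensation.

Start now with 2 mg/mL doxycycline in 2 to 5% sucrose for two weeks, in light-protected bottles, treating littermate controls too. Tubular transporters can outlast their mRNA by weeks, so early urine may look normal. Give a booster on days 28 to 30, acclimate to metabolic cages, and collect 24-hour urines around day 35, keeping week seven for a repeat, on low-magnesium diet if nothing shows. Measure serum magnesium alongside, since excretion can normalize once serum levels fall. Your protein may clear sooner, so blot cortex and medulla separately from spare mice at two weeks, and confirm protein loss at the end.

- Choose the constitutive line if it targets your segment and only that colony has healthy adults ready, because you have no time to breed.
- Choose tamoxifen only if its segment specificity fits better, as it needs washout and can affect magnesium handling.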